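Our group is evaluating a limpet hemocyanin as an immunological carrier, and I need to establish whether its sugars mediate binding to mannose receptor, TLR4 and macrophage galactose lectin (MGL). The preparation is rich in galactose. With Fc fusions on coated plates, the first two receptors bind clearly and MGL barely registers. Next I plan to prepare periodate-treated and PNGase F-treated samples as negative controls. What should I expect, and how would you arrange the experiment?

Expect periodate to lower mannose receptor and TLR4 binding but increase MGL binding. PNGase F will probably lower the first two and leave MGL about where it started.

Neither sample will be free of sugar. Oxidation misses residues without vicinal diols, including 3-substituted galactose and GalNAc, while the enzyme leaves O-glycans and core α1-3-fucosylated N-glycans. Your hemocyanin has ample galactose that MGL hardly sees, and damaging the outer residues may bring it within reach. Unmasking is only a plausible explanation, and your protein or conditions could behave differently.

Test each receptor against native protein, mock-treated protein, several periodate doses and the digest. If you dissociate the hemocyanin for digestion, include a dissociated sample without enzyme and restore calcium afterward. Check what sugars remain using labeled lectins on coated wells.

Should MGL rise, verify that the gain survives aldehyde reduction and is blocked by EDTA and GalNAc. Your other Fc fusions, together with MGL on an oxidized nonbinding glycoprotein, will help exclude stickiness. Persistent binding alone does not demonstrate glycan independence.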